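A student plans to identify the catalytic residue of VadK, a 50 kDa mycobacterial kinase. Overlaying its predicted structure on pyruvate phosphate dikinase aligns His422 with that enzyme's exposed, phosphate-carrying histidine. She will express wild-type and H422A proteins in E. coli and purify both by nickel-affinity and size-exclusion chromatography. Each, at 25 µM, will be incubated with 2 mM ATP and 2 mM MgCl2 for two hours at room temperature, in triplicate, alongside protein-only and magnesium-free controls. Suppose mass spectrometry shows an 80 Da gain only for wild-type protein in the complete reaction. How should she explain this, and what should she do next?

An 80 Da gain matches one phosphoryl group. Its absence from the protein-only sample shows that it wasn't acquired in E. coli, and its dependence on magnesium fits enzymatic transfer from ATP.

The mutant could in principle be inactive because it misfolds. To abolish the signal after two hours with an 80-fold excess of ATP, though, the substitution would have to disable nearly all the protein. That is unlikely for an alanine replacing a residue predicted to be exposed, and gross damage would probably show as poor solubility or altered size-exclusion behaviour. If the mutant elutes like the wild type, misfolding is a weak explanation.

It is also possible that His422 is needed to phosphorylate some other residue, since intact mass doesn't locate the modification. However, its alignment with a known phosphate-carrying histidine, together with a single addition that disappears on mutation, makes His422 itself much the likeliest acceptor.

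She should explain the result as magnesium-dependent autophosphorylation of VadK that requires His422, most probably forming a phosphohistidine there as the catalytic intermediate. Next she should confirm the site by digesting the phosphorylated protein and sequencing the His422 peptide by tandem mass spectrometry, ideally with electron-transfer fragmentation. Phosphohistidine is labile to acid and heat, so she should digest at around pH 8, keep the samples cool afterwards and minimise their time in acidic solvents. Loss of the 80 Da in warm acid, with survival in alkali, would support a phosphorus–nitrogen bond, and phosphorus NMR or isomer-specific phosphohistidine antibodies could confirm it. She can then look for the substrate that receives the phosphate, using H422A as her negative control.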